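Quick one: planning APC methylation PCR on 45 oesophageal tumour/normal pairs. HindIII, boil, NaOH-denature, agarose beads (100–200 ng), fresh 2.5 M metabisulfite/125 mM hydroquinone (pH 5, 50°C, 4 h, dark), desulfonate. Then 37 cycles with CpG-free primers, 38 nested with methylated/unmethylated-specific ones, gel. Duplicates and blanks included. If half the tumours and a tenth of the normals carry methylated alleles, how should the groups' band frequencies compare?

Tumour and normal DNA receive identical chemistry, but false positives would not simply cancel. Normals include more true negatives, so a 10% false-positive rate would shift 50% versus 10% to 55% versus 19%, narrowing the contrast.

Incomplete conversion is the obvious candidate, since retained cytosines mimic methylation and water blanks cannot reveal them. However, the DNA is cut, denatured and immobilised in agarose, which prevents reannealing. Fresh 2.5 M metabisulfite supplies roughly 5 M bisulfite, and four hours at 50°C is adequate for this small, single-stranded input. A false band would require several cytosines to survive together under the primers, while first-round primers designed for converted sequence disfavour wholly unconverted molecules. Scattered failures are unlikely to change the comparison.

The tissues also differ in composition, because stroma dilutes tumour alleles. Yet 100–200 ng represents roughly 15,000–30,000 cells, so even after bisulfite losses, nested PCR should detect a modest methylated fraction.

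Methylated bands should therefore appear about five times as often in tumours: roughly 22 or 23 of 45, against 4 or 5 of 45 normals. Unmethylated bands should appear in nearly all samples from both groups. The bands report the presence of methylated alleles, without measuring their proportion.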